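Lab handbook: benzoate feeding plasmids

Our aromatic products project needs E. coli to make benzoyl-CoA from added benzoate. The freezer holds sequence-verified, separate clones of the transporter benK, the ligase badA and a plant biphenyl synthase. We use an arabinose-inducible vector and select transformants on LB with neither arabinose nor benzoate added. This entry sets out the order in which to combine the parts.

People usually join benK and badA first, but that pair can be unclonable. Leaky expression and traces of benzoate derivatives in yeast extract probably lock CoA into a thioester that E. coli cannot use.

1. Put the synthase into the vector first, because it releases CoA. Even slow turnover may match a trace supply.
2. Add benK and badA to that plasmid, so no intermediate carries the pair unprotected.
3. Verify uptake and thioester formation, since losing either could also permit survival.

The mechanism is inferred. To probe it, compare recovery of the pair on LB and defined medium.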